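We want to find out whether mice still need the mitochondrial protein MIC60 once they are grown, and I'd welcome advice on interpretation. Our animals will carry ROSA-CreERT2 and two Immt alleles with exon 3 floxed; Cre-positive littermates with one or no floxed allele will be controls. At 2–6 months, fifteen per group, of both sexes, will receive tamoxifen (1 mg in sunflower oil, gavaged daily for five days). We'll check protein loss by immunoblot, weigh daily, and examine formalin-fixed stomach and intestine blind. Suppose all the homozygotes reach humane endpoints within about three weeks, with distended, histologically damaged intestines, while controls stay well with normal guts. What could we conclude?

An intestinal cell meets a pulse of tamoxifen after each gavage, followed by circulating active metabolites. Cre enters its nucleus and removes exon 3. Over the following days, existing MIC60 is degraded or diluted by division, and crista junctions fail. By the later endpoints, the drug has largely cleared, but the deletion persists in surviving cells and their descendants.

Direct exposure could injure the gut, since tamoxifen can damage gastric epithelium and activated Cre can stress dividing cells. Yet control cells experience the same oil, drug and Cre activation, and those animals remain well with normal guts. For delivery to explain the result, a modest dose causing no evident injury in controls would have to kill every homozygote that would otherwise tolerate MIC60 loss. That is unlikely, particularly as the epithelium renews within days. Gavage might favour intestinal recombination and influence timing, but the disease would still depend on deletion.

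The location of the primary failure is less certain. Enteric neurons, smooth muscle and other organs also undergo recombination, so distension could reflect failed motility, with mucosal damage following. This limits the mechanistic interpretation without weakening the survival result.

With protein loss confirmed, the conclusion is that adult mice require MIC60 for survival, and that its widespread deletion causes severe intestinal disease within about three weeks. One functional allele suffices over this period, provided the heterozygous controls remain well as described. Identifying the responsible cell type, or showing that intestinal failure alone is lethal, would require tissue-specific deletion.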